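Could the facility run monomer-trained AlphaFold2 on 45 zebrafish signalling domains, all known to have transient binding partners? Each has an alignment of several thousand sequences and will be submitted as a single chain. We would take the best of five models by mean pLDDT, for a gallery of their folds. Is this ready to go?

Shallow alignments are the common concern, but yours are amply deep.

You are choosing predictions by the predictor's own confidence, which can mislead when the score is generous to an error that you care about. In heterodimer modelling, well-folded chains can score respectably while wrongly docked. There, interface energy after constrained relaxation can beat even interface pLDDT, probably because misdocked chains often barely touch. Labs disagree about that advantage, so check it on solved complexes if you ever take up docking.

That problem needs two chains to be placed against each other, and each of your jobs contains one. There is no pose to get wrong and no interface to score, while local structural accuracy is exactly what pLDDT estimates. We will run the jobs as written and return the model with the highest mean pLDDT for each domain.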